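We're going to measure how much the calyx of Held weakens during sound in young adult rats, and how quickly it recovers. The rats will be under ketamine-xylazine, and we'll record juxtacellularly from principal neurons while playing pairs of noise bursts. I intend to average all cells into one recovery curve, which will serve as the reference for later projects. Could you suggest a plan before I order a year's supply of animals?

Order a few rats first. Sound-evoked depression can depend on spontaneous firing. In anesthetized C57BL/6J mice it is largest in quiet cells, while a fast-firing hybrid shows too little to measure recovery from. Whether rats follow this pattern is not established, so find out before averaging.

1. Confirm hearing with auditory brainstem responses, and measure each cell's firing rate in silence.
2. After 200 ms of silence, play two 400 ms noise bursts at 80 dB SPL, with gaps doubling from 40 to 1280 ms, in 4 s sweeps.
3. Take each EPSP's maximum rate of rise as its strength. Divide the mean over the first burst's last 50 ms by the pre-sound mean.
4. Plot that ratio against spontaneous rate.

If nearly all cells are fast and barely depress, try another strain. If quiet cells barely depress either, check hearing and evoked rates, then consider an intrinsic difference. If quiet cells are common and clearly depress, keep your rats and fit those cells' recovery separately with one exponential, starting with a 20 Hz cutoff.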